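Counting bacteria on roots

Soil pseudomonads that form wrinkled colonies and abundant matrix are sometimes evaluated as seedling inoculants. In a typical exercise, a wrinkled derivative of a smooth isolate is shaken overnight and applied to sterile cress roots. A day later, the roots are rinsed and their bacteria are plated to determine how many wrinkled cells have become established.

Determine the composition of both the inoculant and the root harvest. Variants that abandon costly matrix production can spread during one night in broth, and recovery from a surface does not prove that a cell still overproduces it. A single total may therefore overstate establishment.

Prepare at least three cultures from individual wrinkled colonies, avoiding additional passages. Disperse and plate each at application. At harvest, disperse again, since an intact wrinkled aggregate registers only once. Score smooth and wrinkled colonies against equally old parental colonies, and restreak smooth examples to test inheritance.

For each type, multiply the count by the dilution factor and by the ratio of recovery volume to plated volume. Report total and wrinkled colony-forming units per root, with the smooth percentage at both samplings. A high initial percentage points to the broth, whereas a later rise points to the root stage.

For planning, allow for a smooth minority approaching a third. This figure is borrowed from limited experience with Pseudomonas fluorescens on beads and must be checked on roots. Because the types may interact, the wrinkled count does not predict a pure inoculant's performance.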